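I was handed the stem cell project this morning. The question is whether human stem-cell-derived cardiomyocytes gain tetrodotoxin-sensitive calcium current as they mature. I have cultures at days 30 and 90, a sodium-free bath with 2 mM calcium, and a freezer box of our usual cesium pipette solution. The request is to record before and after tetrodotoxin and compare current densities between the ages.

I should leave those aliquots frozen. Cesium escapes through sodium channels, and tetrodotoxin blocks that too, so subtraction would retain an outward current that could hide calcium entry entirely. For both ages I'll use impermeant N-methyl-D-glucamine (150 mM) with 4 mM Mg-ATP and 5 mM EGTA, brought to pH 7.3 with HCl, excluding cesium, potassium and sodium throughout. Support for this comes from limited mouse work, so I'll check both pipette solutions on sister cultures. If outward difference current lingers without cesium, I'll dialyze longer and check drift.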